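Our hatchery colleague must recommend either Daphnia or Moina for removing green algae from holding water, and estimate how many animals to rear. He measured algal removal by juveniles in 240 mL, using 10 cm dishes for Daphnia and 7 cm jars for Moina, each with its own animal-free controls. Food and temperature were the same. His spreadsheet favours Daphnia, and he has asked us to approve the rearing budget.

Most people would divide the required daily clearance by each species' daily rate per animal and cost the resulting numbers. Here that carries a glassware difference into the budget. Water depth divided by diameter was about 0.3 for Daphnia and 0.9 for Moina. Both animals swim more slowly and clear less at the higher ratio, so Moina was handicapped. Equal volume, sufficient oxygen and separate controls leave that handicap intact.

Before approval, he should assay both species in both containers, with about six grazed replicates per combination and six controls per shape. Stocking density, starting food, intermittent mixing and each species' body size should stay constant. Clearance is V × ln(Cc/Cg)/(Nt), with volume V, final control and grazed densities Cc and Cg, N animals and duration t.

He should then rank the species within each shape and redo the costs. Daphnia may still win, but no factor borrowed from swimming speed can settle that. Holding tanks lie far outside the evidence, so the final stocking number needs checking in an actual tank.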